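In E. coli evolving under selection for higher gene expression, the selected gene can gain copies while an adjacent fluorescent copy-number marker stays at its ancestral level. Deleting a flanking repeat sharply reduces amplification without abolishing it. Scoring a clone with higher expression and an unchanged marker as a single-copy promoter mutant is therefore unsafe, even with the repeat deleted. A raised marker supports amplification, but an unchanged marker does not establish single copy.

Measure the selected gene directly by qPCR, which detects amplifications the marker misses. Streak each candidate population and pick one high-expression colony and one ancestral-looking sibling. Grow them overnight in the evolution medium and extract genomic DNA. Run three technical replicates for the selected gene and for a reference gene outside the amplified region. Determine primer efficiencies from a genomic DNA dilution series, then calculate copy number relative to the single-copy ancestor by the Pfaffl method. Also sequence the promoter before calling a promoter mutation. Sequencing catches false calls, but alone it leaves clones with ancestral promoters unexplained.

Recombination between direct repeats produces frequent, unstable duplications, and rarer ones form with little or no homology. A neutral neighbor is co-amplified only when it lies inside the duplicated segment. A likely explanation for hidden amplification is therefore a repeat-independent duplication that includes the beneficial gene and ends before the marker. Measuring dosage works however the copies formed.

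The check is to compare the candidate with its sibling and ancestor: raised dosage means scoring amplification and retesting that whole class of clones. When dosage and promoter are both ancestral, look farther upstream or for changes acting in trans.

Hidden amplification occurs at a chromosomal galK-yfp-cfp cassette in E. coli lacking one flanking IS1, under selection in 0.1% galactose, with CFP as the copy-number marker. With other starting promoters or selection conditions, high-expression clones with unchanged markers often carry real promoter mutations, and deleting the repeat can make promoter mutants more common. The phenotype alone therefore identifies neither kind of change. Other loci, species, marker positions and recA mutants are untested, so treat hidden amplification there as possible, neither excluded nor certain.

By default, measure the selected gene's dosage and sequence its promoter before scoring any clone as a single-copy promoter mutant.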